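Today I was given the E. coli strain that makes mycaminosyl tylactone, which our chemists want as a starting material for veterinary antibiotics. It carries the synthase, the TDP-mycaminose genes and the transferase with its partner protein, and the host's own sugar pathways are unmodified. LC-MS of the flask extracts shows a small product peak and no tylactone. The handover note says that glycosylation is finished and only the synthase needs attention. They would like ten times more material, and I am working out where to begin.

All the missing tylactone tells me is that whatever gets made gets converted. The sugar genes might themselves have pushed production down, so I need a matched strain without them.

I will grow three cultures of each, calibrate both compounds and check their recoveries. Then I will calculate R = (glycoside + leftover tylactone) / (tylactone without sugar genes), all in moles per litre. Near one, I follow the handover note. Far below one, sugar metabolism comes first, with 1/R as a rough indication of headroom.

Mycaminose comes from TDP-4-keto-6-deoxy-D-glucose, so my main move would be knocking out whichever of rmlC, wecDE and vioAB this host has. I must keep rmlA and rmlB, which supply that precursor. Titre could climb tenfold or more, so I will also inject tenfold and hundredfold dilutions. Extra sugar gene copies come next, in the deletion host, and synthase changes follow.

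That expectation rests on desosamine, and the reason output falls is unknown. I will judge each strain by its glycoside titre against its parent and recalculate R.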